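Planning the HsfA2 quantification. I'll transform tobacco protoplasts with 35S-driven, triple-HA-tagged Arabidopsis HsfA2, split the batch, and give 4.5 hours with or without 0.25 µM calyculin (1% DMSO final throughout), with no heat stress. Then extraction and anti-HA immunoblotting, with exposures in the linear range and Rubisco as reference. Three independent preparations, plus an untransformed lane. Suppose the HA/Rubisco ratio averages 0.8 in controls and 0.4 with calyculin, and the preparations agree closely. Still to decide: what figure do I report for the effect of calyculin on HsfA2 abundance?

Report that calyculin lowered HA-tagged HsfA2 abundance by about 50% relative to the vehicle control. The normalised signal falls from 0.8 to 0.4, giving a treated-to-control ratio of 0.5, or a twofold decrease.

Could 1% DMSO be responsible? It can affect protoplasts, but both halves receive the same concentration for the same 4.5 hours. Any effect of the solvent alone is already included in the control value of 0.8, so it cannot explain the drop to 0.4. No solvent correction is needed.

The rest of the design supports taking the number as measured. Splitting each batch after transformation gives both arms the same transformation efficiency, Rubisco corrects for loading, and exposures in the linear range allow a halving of signal to be read as a halving of protein. The untransformed lane identifies any background bands from the antibody.

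Calculate the treated-to-control ratio within each preparation, then show all three values with their mean and spread. Any statistical test should be paired, preferably on log-transformed values, with n = 3. Close agreement between independent preparations makes the twofold estimate credible. It describes abundance, which reflects both synthesis and degradation.

The sentence for the results is: “In tobacco protoplasts without heat stress, treatment with 0.25 µM calyculin for 4.5 hours reduced 35S-driven HA-tagged HsfA2, normalised to Rubisco, to approximately 50% of the DMSO control level in three independent preparations.”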